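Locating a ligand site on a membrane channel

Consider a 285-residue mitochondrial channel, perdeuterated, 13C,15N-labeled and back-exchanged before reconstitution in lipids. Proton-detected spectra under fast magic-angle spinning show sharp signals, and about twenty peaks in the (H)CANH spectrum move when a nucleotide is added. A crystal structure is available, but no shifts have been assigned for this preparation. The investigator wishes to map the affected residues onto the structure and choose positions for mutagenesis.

A moving peak locates nothing until it is assigned. For a chain this long, the six conventional CA, CO and CB matching spectra may yield automated assignments for only about a quarter of the residues, probably because coincident amides confuse the grouping of carbon shifts. The resulting map could miss the site entirely.

The initial schedule should therefore include those six and one further pair. Where short trials show adequate sensitivity, use 4D (H)COCANH and (H)(CO)CACONH, which link residues through CA and CO jointly. The alternative is 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which link neighboring nitrogens directly. Either may roughly double coverage, with diminishing returns thereafter.

Because the evidence for this gain is narrow, run FLYA on subsets of the peak lists to find where coverage levels off. Then extend manually, and confirm each stretch in the spectra before mapping the perturbations. Give unassigned residues their own color on the structure, so that they are not mistaken for residues unaffected by the nucleotide.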